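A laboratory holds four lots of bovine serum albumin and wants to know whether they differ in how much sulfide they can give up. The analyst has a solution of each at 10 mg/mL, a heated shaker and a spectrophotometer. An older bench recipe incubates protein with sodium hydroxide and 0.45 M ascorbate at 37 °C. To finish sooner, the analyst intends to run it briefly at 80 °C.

The ascorbate should not follow the protein into the heat. In NaOH at 80 °C it sharply lowers albumin's sulfide yield, for reasons not established. Alkali releases sulfide without any reductant.

Combine 50 µL of each lot with 100 µL of 0.4 M trisodium phosphate, which is more reproducible than NaOH, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Zinc must be present during heating, or most of the signal is lost. Shake the capped tubes at 95 °C for 45 minutes. At 80 °C, begin with an hour and find the plateau by time course.

Centrifuge, wash the pellet three times with phosphate-buffered saline, and add 200 µL water and 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. After 30 minutes, read the methylene blue at 663 nm against identically processed blanks and sulfide standards. Nanomoles of sulfide per milligram of protein equal µmol/g, and albumin should give roughly 270. Because disulfides contribute, this quantity is called alkali-labile sulfur.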